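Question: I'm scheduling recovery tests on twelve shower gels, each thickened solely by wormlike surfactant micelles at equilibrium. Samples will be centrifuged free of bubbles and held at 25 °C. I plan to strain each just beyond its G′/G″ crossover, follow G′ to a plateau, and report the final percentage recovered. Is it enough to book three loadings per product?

Best answer: Trapped air often spoils replicates, but you are removing it. More relevant to the count is that you test near yielding although the product will be rubbed much harder. With fibrillar small-molecule gels, that would call for additional loadings at about 700%, since good healing after mild flow can conceal very poor healing after severe strain. The probable reason is that badly broken fibres cannot readily rebuild.

That explanation requires damage that lasts. Equilibrium wormlike micelles continually break and recombine even at rest, and composition and temperature determine their lengths. After stronger shear they return to the same state, so a harsher step would give the same final plateau.

Book your 36 loadings as planned. Use a common frequency at which the resting samples are mainly elastic, probe within the linear range, and report the mean and spread of plateau G′ as a percentage of its initial value.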